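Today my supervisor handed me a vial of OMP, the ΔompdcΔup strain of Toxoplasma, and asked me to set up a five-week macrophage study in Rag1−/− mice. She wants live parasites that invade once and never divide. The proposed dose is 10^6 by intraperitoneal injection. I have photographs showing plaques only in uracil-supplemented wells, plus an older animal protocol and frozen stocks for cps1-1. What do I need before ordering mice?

The photographs tell me about zero uracil and plenty of uracil, but a mouse may offer something in between. OMP begins dividing at around 1 µM, some thirty times less than cps1-1 requires, so I cannot borrow the older strain's safety record. At this dose I should expect roughly tenfold expansion and deaths in two to three weeks, even without reversion.

I will therefore compare our two stocks directly. After filtering and washing twice, I will infect fibroblasts for an hour without uracil at a multiplicity of 0.1, then rinse. Duplicate cultures will receive either no uracil or twofold steps spanning 0.25–512 µM. At 32 hours I will count parasites in 50 random vacuoles per culture. Three independent runs should show where each mean first rises above its unsupplemented control.

If OMP starts far lower, I will recommend cps1-1. There is no validated safe threshold, and rescue by tissue uracil is still an inference. I will pilot the chosen strain for all five weeks, with wild-type controls, humane endpoints and parasite counts through day 12.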